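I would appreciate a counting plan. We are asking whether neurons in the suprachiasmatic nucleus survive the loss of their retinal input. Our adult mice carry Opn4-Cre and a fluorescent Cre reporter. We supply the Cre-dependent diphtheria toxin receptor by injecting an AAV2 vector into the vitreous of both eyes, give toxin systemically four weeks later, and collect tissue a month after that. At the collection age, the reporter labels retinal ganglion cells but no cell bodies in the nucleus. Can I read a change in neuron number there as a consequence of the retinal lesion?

Yes, with the ordinary controls. A blank reporter image at collection is a concern when the counted cells could have expressed the receptor at dosing. That happens in crosses where every cell inherits the receptor allele, since a population can recombine, become sensitive and later lose its visible label. In your mice, the receptor gene arrives in a vector placed in the eye. Neurons of the suprachiasmatic nucleus do not receive it, whatever their history of Cre expression. You therefore have no need for an extra brain reporter map at dosing or a daily search for directly killed cells.

1. Give Cre-negative littermates the same vector and toxin on the same schedule. Balance the groups for sex, and house them under the same lighting.

2. Confirm the lesion by counting melanopsin-stained ganglion cells in flat mounts of both retinas. Decide beforehand what will count as a failed injection.

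3. Check the loss of input with an anterograde tracer placed in the eyes a few days before collection. This tells you how much of the projection remains in each animal.

4. Cut serial sections through the entire nucleus and stain with a neuronal marker that works well there, such as HuC/D. With the slides coded, estimate total neuron number by stereology. Density alone could mislead you if the nucleus shrinks as axons disappear.

5. Calculate 100 × ablated count / mean control count for each mouse. Report the group difference with a confidence interval, treating the animal as the unit of analysis.

If the count falls, you can interpret it as a downstream consequence of the retinal lesion. If it holds steady despite a substantial loss of input, report that no loss was detectable at one month, and use the interval to say how large a loss you could have missed.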